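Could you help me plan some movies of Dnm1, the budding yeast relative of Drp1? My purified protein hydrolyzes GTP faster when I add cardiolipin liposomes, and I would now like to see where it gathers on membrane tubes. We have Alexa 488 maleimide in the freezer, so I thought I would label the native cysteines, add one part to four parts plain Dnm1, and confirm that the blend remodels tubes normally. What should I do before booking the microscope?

Test the fluorescent Dnm1 undiluted first. Your four parts of plain protein could do all the remodeling while the visible part does nothing.

Make several candidates. In human Drp1 isoform 3, Alexa 488 maleimide at tenfold excess for an hour at room temperature virtually abolishes lipid stimulation. BODIPY-FL iodoacetamide can spare it but may cause aggregation. GFP harms either end, although a C-terminal monomeric EGFP fusion mixed 1:1 with unlabeled Drp1 is workable. Labs report conflicting results, and yeast may differ, so compare probes yourself.

1. Confirm that each candidate is soluble and unaggregated.
2. Assay each beside wild type, starting with 1 µM protein and 1 mM GTP in your usual buffer, with and without 100 µM lipid (25:75 cardiolipin:DOPC liposomes). Follow phosphate using malachite green.
3. Divide the rate with liposomes by the rate without. Discard candidates near one, and compare absolute rates too.
4. Leave each survivor alone on tubes for ten minutes, wash, and require retained fluorescence.
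5. Only then blend it with plain Dnm1, checking remodeling in the lipid channel against plain protein at matched radii.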